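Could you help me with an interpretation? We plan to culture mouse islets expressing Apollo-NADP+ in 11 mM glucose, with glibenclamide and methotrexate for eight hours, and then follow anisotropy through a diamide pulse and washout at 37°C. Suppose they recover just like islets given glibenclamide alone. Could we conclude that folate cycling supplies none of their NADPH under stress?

Not yet. Your inhibitor is present for the whole time that the cells are adapting. Over hours, a treatment can alter processes next to its target, and you see only the sum of the changes, which may be zero. Botanists face similar ambiguity when they dose buds for days with iodide to remove peroxide: superoxide rises in the petals, for unknown reasons, so altered cell shape could reflect either oxidant.

Your neighbouring process is NADP+ synthesis by NAD kinase, which prolonged methotrexate can inhibit. Stress appears to enlarge the NADP+ pool and recruit folate cycling to reduce it. If the extra NADP+ never forms, blocking its reduction leaves nothing to see, and you would dismiss a working pathway.

In zebrafish beta cells, co-treatment does erase the effect, possibly for this reason. In mouse islets it is a suspicion to test. Keep the eight hours of glibenclamide, and add an arm that receives methotrexate only for the last hour, with a matched vehicle. Fish take 50 µM, but pilot your own dose and timing. Fit plateau and half-time separately, because in fish the late dose lowers the plateau without detectably changing the half-time. A deficit confined to your late arm would show that the long exposure hides the contribution.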